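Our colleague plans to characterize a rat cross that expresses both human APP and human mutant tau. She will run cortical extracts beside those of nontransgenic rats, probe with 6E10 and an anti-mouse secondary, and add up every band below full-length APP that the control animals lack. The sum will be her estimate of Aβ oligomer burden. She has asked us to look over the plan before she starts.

The summing step should change. PS19 mouse hippocampus contains human tau and no human APP, yet gives a 6E10 band around 55 kDa. Whether rat cortex does likewise is unsettled, but nontransgenic controls alone could let such a band pass as Aβ. Binding to human tau is the leading explanation, with secondary binding to the animal's IgG still possible.

She should quantify bands individually and exclude any near 55 kDa, accepting that some real Aβ might be lost.

If that band matters, she needs tau-only rats matched for age, region, extraction and tau variant. She should load equal amounts of experimental, tau-only and nontransgenic extract on two blots, withhold 6E10 from one, and expose them equally. Signal without 6E10 calls for IgG depletion and a repeat. A 6E10-dependent band in tau-only extract calls for tau immunodepletion beside a mock depletion. Even blank controls leave APP fragments possible, so confirmation requires an end-specific Aβ antibody.

We recommend proceeding with the band excluded until she has identified it as Aβ.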